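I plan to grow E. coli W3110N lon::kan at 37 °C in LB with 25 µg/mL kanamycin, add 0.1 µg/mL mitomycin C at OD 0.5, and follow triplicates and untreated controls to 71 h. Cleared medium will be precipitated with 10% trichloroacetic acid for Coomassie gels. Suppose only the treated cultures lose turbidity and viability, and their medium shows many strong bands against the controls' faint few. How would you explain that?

Mitomycin C is reduced inside the cell to an agent that alkylates and cross-links DNA. Stalled replication exposes single-stranded DNA, activating RecA, which promotes LexA cleavage and switches on the SOS response. One SOS product, SulA, stops division by blocking FtsZ assembly. Lon protease normally removes SulA within minutes, allowing division to resume after repair. Without Lon, SulA persists, so even modest damage can produce long filaments that never recover.

Your result is best explained by DNA damage causing death and lysis in this sensitized strain. Division arrest accounts for lost colony formation, but filaments still scatter light, so falling turbidity points to their eventual rupture. Their contents enter the medium, and trichloroacetic acid concentrates them into the many strong bands you see. That pattern should resemble a whole-cell lysate, whereas selective secretion would give relatively few species. The faint control bands reflect ordinary shedding and a little death during prolonged stationary phase.

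Kanamycin might seem a second source of stress, but 25 µg/mL is a routine dose for a strain carrying the resistance cassette. The controls experience it for the same 71 hours while staying turbid and viable and releasing little protein, so it does not explain the difference.

The extra protein is therefore cellular content released by mitomycin C-induced lysis, most likely following SulA-dependent filamentation.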